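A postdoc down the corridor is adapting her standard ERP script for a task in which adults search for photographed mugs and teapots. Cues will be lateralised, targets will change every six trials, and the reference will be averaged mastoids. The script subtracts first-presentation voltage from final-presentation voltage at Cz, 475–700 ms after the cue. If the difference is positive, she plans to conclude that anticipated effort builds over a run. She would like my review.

She should expect a positive difference, but it won't establish mounting effort. Repeating a photograph cue makes adults' late voltage less negative while errors, response times and contralateral delay activity (CDA) all decline. Her subtraction also conceals whether the waveform was ever positive.

I recommend plotting Fz, Cz, Pz and scalp maps before subtracting, and giving the N2 and N400 their own scores. She should rename her output "late voltage change" and write the effort conclusion from response time, accuracy and CDA at PO7/8 and P7/8 over 300–1000 ms.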